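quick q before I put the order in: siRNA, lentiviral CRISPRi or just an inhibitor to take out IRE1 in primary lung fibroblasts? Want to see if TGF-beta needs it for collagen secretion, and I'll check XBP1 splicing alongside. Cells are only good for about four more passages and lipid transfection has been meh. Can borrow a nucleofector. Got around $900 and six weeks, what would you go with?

I'd nucleofect siRNA and back it up with an inhibitor. Lentiviral CRISPRi could use up your passages and six weeks on selection and validation alone.

Order two independent ERN1 siRNAs, a non-targeting control and 4µ8C. That should roughly fit $900, but price the nucleofection kit first. Start with 100 to 300 nM siRNA in the cuvette and the recommended fibroblast program, aiming for at least 70% knockdown. Freeze spare cells now.

Allow 48 hours for recovery, lower the serum to 0.5% overnight, then give 2 to 5 ng/mL TGF-beta for 48 hours. Include 50 µg/mL fresh ascorbate, because collagen secretion is poor without it. In parallel, add 10 to 30 µM 4µ8C an hour before TGF-beta and refresh it daily, with matched DMSO.

Blot procollagen I in both medium and lysate, normalised to cell number, and measure COL1A1 mRNA to separate reduced production from blocked secretion. TGF-beta may induce little XBP1 splicing, so confirm IRE1 is disabled with a four-hour thapsigargin challenge.

If both approaches reduce secretion, you have a good case. An effect with 4µ8C alone could be off-target, while one with siRNA alone could reflect a role beyond the RNase. If nucleofection is too harsh, use 4µ8C and confirm with KIRA8.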